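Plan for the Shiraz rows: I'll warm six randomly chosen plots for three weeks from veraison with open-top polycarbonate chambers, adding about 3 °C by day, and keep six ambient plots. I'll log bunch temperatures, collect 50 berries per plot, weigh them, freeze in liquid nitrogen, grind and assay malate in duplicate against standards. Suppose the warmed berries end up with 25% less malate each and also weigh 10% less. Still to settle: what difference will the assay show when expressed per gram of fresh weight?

Let's start with what the assay reports, which is malate per berry divided by mass per berry. If we set both to 1 for ambient fruit, warmed fruit has 0.75 of the malate in 0.90 of the mass. Dividing gives 0.833, because the smaller berry partly offsets the loss.

We should ask whether the chambers could make the fruit unrepresentative. Polycarbonate cuts ultraviolet light and shelters the canopy, so some of the response could come from more than temperature. However, these are field vines under open tops for only three weeks, and faster malate loss is what we expect from warming after veraison. Side effects would have to rival that response to change our interpretation, which seems unlikely, and the bunch loggers will confirm the warming achieved. Whatever caused the supposed changes, their ratio stays the same.

We should therefore see about 17% less malate per gram of fresh weight in the warmed berries. For example, 6.0 mg/g in ambient fruit would become 5.0 mg/g. Multiplying each plot's concentration by its mean berry mass will recover the 25% reduction per berry, so we can report both.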